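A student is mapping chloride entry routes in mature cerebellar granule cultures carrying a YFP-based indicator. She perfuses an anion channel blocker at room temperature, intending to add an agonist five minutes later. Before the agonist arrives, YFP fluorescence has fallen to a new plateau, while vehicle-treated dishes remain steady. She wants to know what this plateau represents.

YFP dims with either acid or chloride. Passive chloride movement stops when electrical and concentration forces balance, giving [Cl]in = [Cl]out × 10^(Vm/59), with membrane potential Vm in millivolts. A blocker that depolarizes by 10 mV therefore multiplies the equilibrium level by about 1.5, and unblocked routes can supply the difference.

Test both variables before blaming acid. Repeat in about 8 mM external chloride, substituting gluconate, and measure the drug's voltage effect in current clamp. Depolarization beyond chloride reversal, with dimming that disappears in low chloride, supports influx. Persistent dimming suggests pH or optics.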